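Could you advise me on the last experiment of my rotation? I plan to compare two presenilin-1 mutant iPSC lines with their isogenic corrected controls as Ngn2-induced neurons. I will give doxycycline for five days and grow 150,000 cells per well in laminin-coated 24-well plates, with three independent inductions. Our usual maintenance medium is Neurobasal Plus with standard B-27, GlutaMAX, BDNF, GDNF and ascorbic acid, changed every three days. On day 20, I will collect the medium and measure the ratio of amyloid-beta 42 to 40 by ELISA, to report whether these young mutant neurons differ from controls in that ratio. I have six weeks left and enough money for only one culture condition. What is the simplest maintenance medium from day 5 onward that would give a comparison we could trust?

The medium needs changing only if it is likely to hide the genotype difference or prevent its measurement.

One concern is that the antioxidants in standard B-27, together with ascorbic acid and neurotrophins, could protect mutant neurons and mask a phenotype. That would matter for oxidative stress or cell death. The amyloid-beta 42 to 40 ratio, however, mainly reflects how gamma-secretase trims its substrate, and presenilin-1 is that enzyme's catalytic subunit. The shift requires neither stress nor ageing, so withdrawing protection would risk losing neurons for little gain.

Immaturity is also an unlikely obstacle, because day-20 Ngn2 neurons express APP and active gamma-secretase. Albumin in B-27 can bind amyloid-beta, but it also limits losses to plastic, and mutants and controls share the same matrix. There is no serum to contribute appreciable outside peptide. Modest differences in cell number should largely cancel in a ratio, while the corrected controls account for genetic background.

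The remaining risk is sensitivity. Amyloid-beta 42 is the minor species, and three days of secretion from 150,000 young neurons could leave it near the quantification limit of some ELISAs, particularly in controls. That depends on the assay and collection volume, and gives no reason to reformulate the medium with six weeks left.

The best choice is therefore the usual medium, unchanged from day 5: Neurobasal Plus with standard B-27, GlutaMAX, BDNF, GDNF and ascorbic acid. Feed every three days, make the last change on day 17 and collect on day 20, comparing each mutant with its own control and treating the inductions as the replicates. The one precaution is to test spent control medium from day 14 in a few ELISA wells, and reduce the final feed volume equally for all lines if amyloid-beta 42 is near the limit.

Both mutants are expected to show a higher ratio than their controls. Confidence in the medium is high, although the effect size depends on the mutations, and three inductions could miss a mild shift.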